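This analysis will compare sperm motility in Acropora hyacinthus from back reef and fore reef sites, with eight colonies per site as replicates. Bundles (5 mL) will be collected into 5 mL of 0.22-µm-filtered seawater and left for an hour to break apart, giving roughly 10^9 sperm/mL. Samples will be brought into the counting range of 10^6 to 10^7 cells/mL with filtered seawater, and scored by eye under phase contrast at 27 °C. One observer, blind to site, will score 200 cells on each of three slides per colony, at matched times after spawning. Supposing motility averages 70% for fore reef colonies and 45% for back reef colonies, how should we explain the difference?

The score records the fraction of sperm swimming after dilution, which depends on both their ability to swim and their activation. Acropora sperm respond to egg-derived activating signals and can become quiescent in plain seawater. Here they leave a concentrated, egg-conditioned suspension and are diluted 100- to 1,000-fold, losing those signals along with protective material that limits sticking to glass.

This could plausibly shift motility by tens of percentage points, enough to cover the 25-point gap. If both sites produced equally capable sperm, 70% and 45% could still appear through differences in activator carryover, final concentration within the tenfold counting range, or sensitivity to dilution. Random variation in dilution would mostly add scatter, but site differences in bundle contents could make the effect systematic. Matching time after spawning would not remove it.

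The result therefore shows a difference in motility after seawater dilution, and cannot yet be attributed to poorer back reef sperm. Samples should be split and scored at one concentration and a fixed interval after dilution, in plain seawater and in a common activating medium, such as pooled egg-conditioned water or ammonium chloride in seawater, with albumin to limit sticking. A gap that closes indicates activation or dilution effects, while one that persists supports a real difference in swimming capacity.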